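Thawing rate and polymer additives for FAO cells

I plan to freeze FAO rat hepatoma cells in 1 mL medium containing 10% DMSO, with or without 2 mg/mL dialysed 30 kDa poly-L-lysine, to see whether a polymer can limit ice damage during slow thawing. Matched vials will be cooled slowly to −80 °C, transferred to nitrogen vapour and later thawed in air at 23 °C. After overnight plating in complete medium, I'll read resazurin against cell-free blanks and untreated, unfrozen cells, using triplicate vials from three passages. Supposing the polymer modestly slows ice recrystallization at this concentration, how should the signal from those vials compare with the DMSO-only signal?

Resazurin reports the reducing activity of cells that are alive the next morning, so I would see the net result of ice damage and anything else the polymer does. My main concern is the polymer itself. Poly-L-lysine of 30 kDa is a strong polycation that binds cell surfaces and disrupts membranes. In solution it typically harms mammalian cells at roughly tens of micrograms per millilitre, and 2 mg/mL is some fifty to a hundred times that. Dialysis removes small contaminants but leaves the charge intact. The polylysine used as a cryoprotectant is carboxylated ε-poly-L-lysine, a much gentler polyampholyte.

Could cold or serum keep the damage small enough for a modest ice benefit to show? I doubt it. Binding is fast, serum is unlikely to neutralise this much polymer, and the cells sit in liquid during both slow cooling and slow thawing. Freezing also concentrates the polymer around them. Even a tenfold dilution at plating would leave 200 µg/mL without a wash. If the polymer had no effect on ice at all, I would expect almost the same result, because few cells would remain to be protected.

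I therefore expect the polymer vials to read well below the DMSO-only vials, probably near the cell-free blanks, even if recrystallization is slowed. Untreated, unfrozen cells cannot separate toxicity from freezing injury, so I would first expose unfrozen cells to DMSO with and without polymer for a matched time. To test the ice hypothesis, I would switch to poly(vinyl alcohol) or carboxylated ε-poly-L-lysine and keep that control.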